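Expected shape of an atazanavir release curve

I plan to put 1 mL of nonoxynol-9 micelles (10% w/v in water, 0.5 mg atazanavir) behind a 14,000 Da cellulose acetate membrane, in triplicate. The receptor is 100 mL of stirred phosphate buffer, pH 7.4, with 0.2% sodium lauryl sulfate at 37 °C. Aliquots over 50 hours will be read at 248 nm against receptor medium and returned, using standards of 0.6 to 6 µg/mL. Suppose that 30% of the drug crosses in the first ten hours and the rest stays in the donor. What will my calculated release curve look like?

I start with the drug alone. Complete release would give 5 µg/mL, so 30% gives 1.5 µg/mL, within the standards. Returning the aliquots means I need no sampling correction. With a rough absorptivity for atazanavir, I expect an absorbance of only about 0.03 at that plateau, or 0.09 for complete release.

That small signal makes me wonder what else crosses. The donor holds 100 mg of nonoxynol-9, two hundred times the drug mass, and it contains an aromatic ring. Although 248 nm lies near a trough in its spectrum, I estimate that 1 mg/mL would still read roughly 0.3 to 0.5. Each milligram reaching the receptor would therefore count as about three to five percentage points of release, and less than a tenth of the surfactant could equal the entire real drug signal. Fresh receptor medium will not blank this out.

Would that much cross? Intact micelles should be largely retained, but the monomers are only about 600 Da. Their low free concentration limits the rate, yet the micelles continually replenish them, and lauryl sulfate in the receptor takes them up. Lauryl sulfate can also enter the donor and form smaller mixed micelles. I would roughly expect a few milligrams to cross over 50 hours, possibly more, with the supply far from exhausted when drug transfer stops.

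So I expect the calculated curve to rise to somewhat above 30% at ten hours and then keep climbing more slowly, instead of levelling off. The excess could range from several to tens of percentage points and would look like sustained release, although it is surfactant. To get the true curve, I would measure atazanavir by HPLC, run drug-free micelles through the same setup to measure the drift, and confirm that about 0.35 mg of drug remains in the donor.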